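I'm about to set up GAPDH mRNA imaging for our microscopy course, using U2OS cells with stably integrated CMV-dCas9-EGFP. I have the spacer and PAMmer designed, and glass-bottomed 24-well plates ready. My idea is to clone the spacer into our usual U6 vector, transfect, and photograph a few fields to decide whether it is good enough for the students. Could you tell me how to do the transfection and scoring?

A quick look with your usual vector could wrongly condemn a good spacer. With one cassette, GAPDH can show no obvious cytoplasmic labeling in these cells, because the amount of guide can restrict how much dCas9 leaves the nucleus. I would proceed as follows.

1. Clone three or six complete U6 guide cassettes in tandem on an mCherry plasmid. This is the change that matters most.
2. Make a one-cassette version too, plus non-targeting plasmids with corresponding copy numbers.
3. Transfect 500 ng total plasmid per well, always including PAMmer.
4. Photograph at 24 hours with constant settings. In red cells, measure cytoplasmic EGFP intensity and the cytoplasm-to-nucleus ratio.
5. Discount any shift that the corresponding control matches, since extra guide might move dCas9 without target binding. If nothing moves, troubleshoot delivery, PAMmer, spacer and dCas9 level.
6. Check the labeling against GAPDH smFISH.

Give the students the single cassette only if it is adequately bright, exceeds its control and passes smFISH. Otherwise, use a tandem version that meets those tests.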